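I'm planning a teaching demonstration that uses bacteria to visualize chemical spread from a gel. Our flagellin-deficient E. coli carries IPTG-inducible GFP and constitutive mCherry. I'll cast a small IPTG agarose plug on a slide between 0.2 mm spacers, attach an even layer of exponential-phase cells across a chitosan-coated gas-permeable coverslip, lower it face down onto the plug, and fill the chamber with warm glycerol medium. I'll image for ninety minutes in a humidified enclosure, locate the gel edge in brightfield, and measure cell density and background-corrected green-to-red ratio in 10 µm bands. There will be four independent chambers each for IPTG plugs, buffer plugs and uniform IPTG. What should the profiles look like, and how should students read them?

Expect green to appear over and near the plug after roughly twenty to thirty minutes, then spread outward. IPTG diffuses about a millimetre in ten to fifteen minutes and two to three millimetres in ninety, so a single field at the gel edge may look almost uniformly induced. Buffer chambers should stay dim, and uniform IPTG chambers should brighten throughout. Filling may smear some IPTG downstream, but most should remain in the gel at that stage.

The density profile is more likely to mislead. Your cells hang from the ceiling, and as they divide, some daughters will have little contact with the chitosan. Over open liquid, those released will slowly sink out of focus, potentially reaching the slide within an hour or so. Over the plug, agarose holds them against the coverslip. An initially even layer could therefore develop a density step exactly at the gel edge, which students might read as attraction or better growth. I am fairly confident of the direction, but its size depends on how well your coating holds through about one doubling.

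Swimming toward the plug is ruled out by the missing flagellin, and the permeable coverslip makes oxygen-limited fluorescence unlikely. The green-to-red ratio should largely cancel cell loss, although fallen cells may add some haze. Your buffer plugs will be revealing because they should trap cells just as well as IPTG plugs do.

Keep the chambers as designed, but tile images out to about four millimetres from the edge, and take a red image focused on the slide at the start and end to look for fallen cells. Have students read the ratio, relative to uniform IPTG at the same time point, as a delayed and saturating record of exposure. A density step shared with buffer plugs, together with cells collecting on the floor, shows them where the gel held bacteria in view.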